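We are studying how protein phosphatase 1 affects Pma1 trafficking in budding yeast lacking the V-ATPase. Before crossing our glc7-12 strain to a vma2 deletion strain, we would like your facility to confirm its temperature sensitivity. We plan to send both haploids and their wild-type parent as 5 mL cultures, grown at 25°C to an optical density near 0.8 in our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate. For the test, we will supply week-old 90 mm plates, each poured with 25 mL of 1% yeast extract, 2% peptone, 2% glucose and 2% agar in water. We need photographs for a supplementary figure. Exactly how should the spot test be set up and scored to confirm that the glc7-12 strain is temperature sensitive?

The comparison that matters is glc7-12 against its parent at two temperatures, so we should consider whether anything else could create or hide a growth difference.

The cultures are buffered to pH 5, but the plates are plain YEPD. That matters most for vma2, which prefers acidic medium and fails near pH 7.5. Unbuffered YEPD is mildly acidic, so it should grow, if slowly, and our verdict on glc7-12 doesn't depend on it anyway. Could the buffer rescue glc7-12, as extra salt or osmotic support does for some conditional mutants? The plates contain none, and the few microlitres we carry over will diffuse into 25 mL of agar.

Week-old plates of that depth are fine, and any batch effect is shared with the parent. A weak inoculum would show up at 25°C, while an overheated incubator would also impair the parent. The ordinary test therefore suits these materials.

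We'll adjust each culture to an OD600 of 0.5 in sterile water and make four successive tenfold dilutions, mixing 20 µL into 180 µL each time. We'll spot 3 µL of all five suspensions, one strain per row, with all three strains on every plate. Once the spots have dried, duplicate plates go inverted to 25°C and 37°C, all spotted from the same dilutions. We'll photograph them at 48 and 72 hours with identical lighting and exposure, labelling strain, dilution, temperature and time.

For scoring, we'll record the last dilution showing growth and the size of isolated colonies, comparing each mutant with the parent on the same plate. We'll call glc7-12 temperature sensitive if it grows to within about one dilution of the parent at 25°C but falls at least two further dilutions behind at 37°C on both duplicates, with the parent growing well. A faint film in the densest spot doesn't count, since cells can divide a few times before arresting.

We can be quite confident of seeing near-normal glc7-12 growth at 25°C and little or none at 37°C, using the plates exactly as supplied.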